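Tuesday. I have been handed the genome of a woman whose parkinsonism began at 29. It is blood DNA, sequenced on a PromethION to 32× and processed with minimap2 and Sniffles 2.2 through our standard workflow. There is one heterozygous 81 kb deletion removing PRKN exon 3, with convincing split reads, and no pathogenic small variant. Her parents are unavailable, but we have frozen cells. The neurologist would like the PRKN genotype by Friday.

I should enter the genotype as undetermined and plot read depth before interpreting that call. Its accuracy tells me little about her other allele. Above 50 kb, Sniffles keeps a deletion only if central depth divided by flanking depth is below about 0.66. A heterozygous loss should give 0.5, so patchy coverage could have cost me a second, larger deletion.

First I will bin depth across PRKN and a few megabases on both sides, widening the bins until normal regions are quiet enough to show a 50% shift. Copy number is 2 × local depth / diploid baseline. For her, about 16× would suggest a deletion, 48× a duplication and 64× a triplication.

Next I will rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare the two VCFs. That can bring back a rejected deletion, but it is permissive, so anything new needs junction reads and matching depth.

If depth rises, I will assess the gain from the plot or by optical mapping. Large gains can remain uncalled even with looser filters or NGMLR realignment, and an overlapping call can be vastly oversized. Its ends must match the depth steps.

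Two variants would need phasing. MLPA cannot do that, and it could make neighbouring exon losses on opposite alleles look like one deletion. If reads cannot link them, I will send the frozen cells for optical mapping, requesting over 100× and a molecule N50 above 230 kb. Breakpoints will come from sequencing, as optical positions can be kilobases out.

I will report a lone heterozygous deletion only if all remaining exons have normal dosage and neither relaxed nor small-variant calling offers a credible second hit. These settings rest on little evidence and their false-positive rate is unknown, so I will run a known positive alongside hers.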